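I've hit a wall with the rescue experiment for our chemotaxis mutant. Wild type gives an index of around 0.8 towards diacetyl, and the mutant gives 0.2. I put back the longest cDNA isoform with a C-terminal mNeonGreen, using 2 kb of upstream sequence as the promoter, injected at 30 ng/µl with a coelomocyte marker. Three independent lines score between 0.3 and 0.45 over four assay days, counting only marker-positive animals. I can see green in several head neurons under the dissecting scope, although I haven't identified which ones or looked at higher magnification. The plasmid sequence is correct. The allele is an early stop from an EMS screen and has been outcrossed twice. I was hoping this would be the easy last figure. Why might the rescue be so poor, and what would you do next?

My best bet is that the 2 kb promoter misses, or only weakly drives, the relevant neurons. Diacetyl sensing at standard dilutions depends mainly on AWA, and green head neurons needn't include it.

1. Check expression first, at 40x or higher against a red odr-10 reporter. If AWA is dark, try your cDNA under the odr-10 promoter, remembering that the gene could act downstream.
2. The tag or isoform may be wrong. Inject an untagged genomic fragment or fosmid with generous flanks, which addresses both and supplies missing regulatory elements. I'd start this now. If you see foci in the cell bodies, also try monomeric EYFP as the tag, since mNeonGreen can aggregate in head neurons, especially from arrays, though that may not affect rescue.
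3. Mosaicism or dosage may limit rescue, since a coelomocyte marker doesn't guarantee the array is in neurons. Compare animals with and without neuronal green, and try about 5 ng/µl. If your array impairs wild type, suspect overexpression or interference from the fusion.
4. A second EMS mutation may contribute after only two outcrosses. Outcross further and test an independent null. An index well above 0.2 in that null would point to background.

Include marker-negative siblings in each assay to establish whether your partial rescue is real. If genomic rescue also disappoints, correct the stop by CRISPR in the mutant. Recovery to about 0.8 would establish causality and give you your figure.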